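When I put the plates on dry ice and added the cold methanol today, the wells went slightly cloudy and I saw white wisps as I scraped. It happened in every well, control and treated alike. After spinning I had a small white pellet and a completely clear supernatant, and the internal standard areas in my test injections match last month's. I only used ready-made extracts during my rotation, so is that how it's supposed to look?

Yes, that's exactly how it should look. Cold methanol precipitates protein, which makes the wells cloudy and gathers into white wisps as you scrape. That protein and other cell debris form the pellet, while the metabolites stay in the clear supernatant. The ready-made extracts you used had simply been through this step already.

Seeing it in every well fits with that, and your matching internal standard areas suggest that there's no new problem with recovery or ion suppression. You can go ahead and run the samples.

A few habits will help keep your extracts consistent:

- Transfer the wisps along with the liquid when you scrape, so that each pellet represents the whole well.
- Take the same volume of supernatant from each tube and leave a little behind, since stray pellet can block the column. If you disturb it, spin again at about 16,000 g for 10 minutes at 4°C.
- Keep the pellets for normalisation. They can be dissolved in 0.1 to 0.2 M sodium hydroxide with warming and measured by BCA assay, with standards in the same solution.
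- Store extracts tightly capped at -80°C, and set aside a pooled QC made from a little of each sample before freezing.

If an extract turns faintly hazy after freezing or reconstitution, that is usually a little more protein or salt coming out of solution. Just spin it again before it goes into the vial.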